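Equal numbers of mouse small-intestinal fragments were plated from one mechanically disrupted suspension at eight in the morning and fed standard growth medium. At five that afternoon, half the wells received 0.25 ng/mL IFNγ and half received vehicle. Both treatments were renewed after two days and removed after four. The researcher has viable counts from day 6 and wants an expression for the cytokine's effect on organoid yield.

A hasty ratio would confuse injury-dependent loss with growth inhibition if the cytokine had arrived just after disruption. We can work out whether that applies here.

Write the control count as N × e, where N is the number seeded and e is the fraction that normally establishes. The treated count is N × e × w × t. Here w is the fraction escaping the combined harm of fresh injury and IFNγ, and t is the effect on recovered tissue. The ratio of the counts is thus w × t.

With dosing in the first five minutes, w falls below 1 and cannot be separated from t. After at least 90 minutes without cytokine, w is about 1 at this concentration. These wells were plated at eight and dosed at five, which gave them nine hours. Treatment also ended before the five-day duration that can deplete stem cells.

The ordinary expression therefore holds: t = mean treated count ÷ mean vehicle count. Calculate it without adjustment and report it as relative yield.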